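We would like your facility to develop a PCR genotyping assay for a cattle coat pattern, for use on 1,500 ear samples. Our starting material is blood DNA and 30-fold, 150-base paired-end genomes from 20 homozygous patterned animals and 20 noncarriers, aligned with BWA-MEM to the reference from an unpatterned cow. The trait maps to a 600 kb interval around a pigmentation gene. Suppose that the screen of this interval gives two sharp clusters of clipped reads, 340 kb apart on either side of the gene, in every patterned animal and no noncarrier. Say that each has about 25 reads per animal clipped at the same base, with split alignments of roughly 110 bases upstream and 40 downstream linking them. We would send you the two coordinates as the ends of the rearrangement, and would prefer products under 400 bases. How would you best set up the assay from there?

Clipping at the same base in twenty patterned animals and no noncarriers is far too consistent for random library chimeras, and 25 reads is reasonable for a homozygous junction at this coverage. There is very probably a real sequence difference on the patterned haplotype. Even if it is only linked to the causal change, it could serve as a marker.

It is less certain that the coordinates are two ends of one rearrangement. A split alignment says only that two parts of a read resemble two places in the reference, and the same read can appear clipped at both. Here the downstream placement rests on about 40 bases. Cattle genomes are rich in mobile elements, so an insertion at the upstream site could supply tails that align to a related sequence 340 kb away, where nothing has changed. Every carrier would repeat that misplacement, making agreement among animals no protection. A true join should also give reads with long, unique downstream anchors, and mates extending into unique downstream sequence. Neither has been described.

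If the tails belong to an insertion, a primer chosen from the downstream reference flank could have no binding site near its partner. The patterned allele would then fail to amplify, so heterozygotes would be called noncarriers and homozygotes would look like failed samples. Even a true join needs its structure established, because inversions and duplications require different primer orientations, and a tandem duplication retains both normal boundaries.

The existing genomes can probably settle this cheaply. Before ordering primers, the facility should assemble the clipped reads and their mates at each site, establishing uniqueness, orientation and depth across the interval. It should then design products under 400 bases from the assembled allele, pairing a variant junction product with a differently sized normal product, or using a dosage measurement if no normal junction is lost. The 1,500 ear samples should be run only after a pilot, with sequenced products, correctly distinguishes known homozygotes, noncarriers and heterozygotes.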